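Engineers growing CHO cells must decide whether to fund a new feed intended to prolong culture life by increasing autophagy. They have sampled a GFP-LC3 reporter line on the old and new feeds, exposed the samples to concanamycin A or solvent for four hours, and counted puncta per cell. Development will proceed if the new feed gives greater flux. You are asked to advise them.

**1. Why are these counts insufficient for the funding decision?**

Concanamycin disrupts processes besides autophagic degradation, and the reporter can collect in aggregates or on other membranes. If one feed favors those effects, it will seem to support more flux. Healthy cells, neutral lysosomes and a straight accumulation curve are all compatible with this error. Nothing yet shows that the four-hour response requires autophagy.

**2. How should the engineers decide on an exposure?**

They should introduce the identical reporter into a matched knockout that cannot form autophagosomes. Both lines, on both feeds, then receive drug or solvent for 30, 60, 90 and 120 minutes, with later samples if needed. A reasonable target is about 200 cells per group and time over three independent runs, with viability monitored. Parallel samples preloaded overnight with FITC-dextran and TRITC-dextran reveal inhibition as yellow compartments.

For each line, feed and time, Δ is the drug mean minus the solvent mean. Subtraction matters because the knockout may start with aggregates.

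The parental line determines how soon they can measure: lysosomes must be impaired and Δ repeatably above zero. The knockout determines how late they can measure: they must finish before its Δ departs from zero, and before saturation or deterioration. That deadline holds even if lysosomes are only partly blocked.

They should select one qualifying time for both feeds and confirm there that the confidence interval for knockout Δ excludes effects capable of changing the decision. If none qualifies, they need another dose or inhibitor.

**3. What belongs in the recommendation?**

It should compare log2(drug mean/solvent mean) for each run, where zero indicates no detectable flux. Both means and Δ belong beside it, since a feed that raises the baseline lowers the ratio for equal accumulation. A second blocking mechanism, with its own calibration, should agree. The estimates remain relative, depend on the knockout truly lacking autophagy, and cannot exclude induction of real autophagy by the drug.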